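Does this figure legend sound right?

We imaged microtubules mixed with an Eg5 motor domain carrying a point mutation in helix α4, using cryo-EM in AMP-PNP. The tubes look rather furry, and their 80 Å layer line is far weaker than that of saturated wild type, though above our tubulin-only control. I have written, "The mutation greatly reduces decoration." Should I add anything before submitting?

Those furry edges suggest that plenty of Eg5 is attached in varying positions. Such irregularity suppresses the layer line even at full occupancy, so your legend may be wrong. Make real-space averages without picking for decoration, collapse them along the axis, and scale them to the wall. Integrate all the outer density, subtract the tubulin-only value, and divide by the similarly corrected wild-type value. If the ratio is near one, write "decoration is retained but disordered." Treat that ratio as provisional until co-sedimentation in the same AMP-PNP buffer supports it.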